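When does a stain cause its own result? Microbiologists grow bacteria on Congo red to see how much polysaccharide they secrete. But the dye inhibits some mutants with fragile envelopes. Less growth leaves less to stain, and a capable producer is declared defective.

Fly anatomists face something similar. A genetic line used to make neurons visible can apparently leave them with shortened branches, possibly by poisoning them slightly. The image is bright and reproducible, yet unrepresentative. Both methods let the specimen develop under the label's influence.

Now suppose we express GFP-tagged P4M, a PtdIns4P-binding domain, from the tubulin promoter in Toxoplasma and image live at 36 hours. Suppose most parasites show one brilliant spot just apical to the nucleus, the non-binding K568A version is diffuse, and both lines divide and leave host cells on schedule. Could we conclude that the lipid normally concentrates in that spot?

These cells also develop with their label, so its effects can masquerade as their anatomy. Read P4M for the dye, and granule maturation for colony growth. There is one important difference: counting colonies exposes the dye, whereas growth here stays normal. Nor does the mutant help yet, since a non-binder would neither find a pool nor create one. We risk reporting a compartment of our own making.

Indeed, that brilliant spot, so like the Golgi, is usually an induced mass of small vesicles containing dense granule cargo, probably stalled by lipid sequestration. So stain the cargo protein GRA3 in both lines and in probe-free parasites. If it clusters specifically with binding P4M, call the spot probe-induced, and map the lipid with weaker GOLPH3 or dimmer cells whose granules remain dispersed.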